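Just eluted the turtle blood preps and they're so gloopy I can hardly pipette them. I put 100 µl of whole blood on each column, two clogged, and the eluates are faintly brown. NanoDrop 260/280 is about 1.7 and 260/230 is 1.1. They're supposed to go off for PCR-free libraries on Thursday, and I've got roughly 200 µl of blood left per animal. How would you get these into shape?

I'd re-extract from much less blood. Turtle red cells are nucleated, so 100 µl is about ten times what a column can handle, and the colour and ratios point to carried-over haem, protein and probably salt.

Run two columns per animal, trying a couple of animals first. For a DNeasy-type kit:

- Mix the blood well and make 5 to 10 µl up to 200 µl with PBS.
- Add 20 µl proteinase K and 4 µl RNase A (100 mg/ml), wait two minutes, then add 200 µl lysis buffer and mix immediately.
- Digest at 56 °C for 30 to 60 minutes, or longer if lumps remain. If it is still ropy, dilute with more PBS and lysis buffer and split it before adding ethanol in proportion.
- Repeat the second wash and do a dry spin. The membrane should look white.
- Elute in 100 µl of warm 10 mM Tris, pH 8 to 8.5, after a five-minute soak.

That should give a few micrograms per column and leave most of your blood. Aim for colourless DNA with 260/280 near 1.8, 260/230 around 2.0 and a high molecular weight band on a gel. Quantify by Qubit, since contaminants inflate NanoDrop readings. About 1 µg usually covers a PCR-free library, but check your facility's requirements. If only 260/230 stays low, a 1x SPRI bead cleanup should fix it.

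Keep the current eluates as your fallback. To rescue one, dilute it until it pipettes easily, redigest with proteinase K and spread it across fresh columns, or use phenol-chloroform and ethanol precipitation if the colour persists. Avoid putting beads straight into the gloopy DNA, because they clump and elute poorly.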